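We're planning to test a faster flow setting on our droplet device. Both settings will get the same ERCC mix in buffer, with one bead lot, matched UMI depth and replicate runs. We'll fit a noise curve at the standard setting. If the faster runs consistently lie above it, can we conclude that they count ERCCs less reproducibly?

Best answer: Whenever a fitted expectation is reused, ask whether it has crossed to a different class of thing, because it brings the old class's values along. Expectations from human serum, for example, overstate one transporter's share of cholesterol export into mouse serum.

ERCC curves can likewise overstate the noise of endogenous genes, which may need only a depth-adjusted Poisson baseline. Reports conflict, so check that when scoring genes.

Your droplets, though, contain only ERCCs, and you're comparing those transcripts with themselves. There's no second class to misjudge. Fit the curve as planned, and read a consistent excess as poorer ERCC reproducibility at the faster setting.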